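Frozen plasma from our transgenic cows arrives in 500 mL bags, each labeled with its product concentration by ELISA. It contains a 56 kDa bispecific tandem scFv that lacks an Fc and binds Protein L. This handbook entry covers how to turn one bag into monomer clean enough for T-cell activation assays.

Put a Protein G flow-through step between capture and size exclusion, and inspect fractions before pooling. Protein L can carry over bovine IgG, albumin–product complexes and kappa chains, whatever its binding chart suggests.

1. Precipitate at 50% ammonium sulfate saturation and redissolve in PBS. This removes most albumin, whereas 30% risks losing over half the product.
2. Bind to Protein L, wash, elute with acid, neutralize and exchange into PBS, pH 7.2, ready for IgG binding.
3. Apply to Protein G and **save the unbound material**, because the resin retains IgG. Skip this for constructs that bind Protein G.
4. Verify product recovery and IgG clearance by ELISA. Clearance is 1 − (IgG mass out / IgG mass in).
5. Run Superdex 200 to separate larger forms, which carry most remaining albumin.
6. Silver-stain about 500 ng per fraction on nonreducing 8% gels, because 50 kDa kappa material accompanies monomer. Reduction should shift disulfide-linked kappa dimers to 25 kDa. Blot for product and albumin, which migrate similarly.
7. Combine the cleanest monomer fractions, avoiding the dimer shoulder. Check any residual kappa for interference using antigen-negative targets.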